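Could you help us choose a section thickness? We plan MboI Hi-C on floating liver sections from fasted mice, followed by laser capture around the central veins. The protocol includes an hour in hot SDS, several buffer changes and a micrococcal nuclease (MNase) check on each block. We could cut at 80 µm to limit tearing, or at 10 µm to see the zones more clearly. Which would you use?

Your choice also sets how far a reagent must travel to its target. Supplying plenty in the bath does not ensure delivery, and anything shielded from it will seem unresponsive. Bacterial geneticists may face this in Vibrio natriegens: mutants unable to make a wall precursor cannot be recovered even on medium containing it, possibly because uptake is poor.

In your case the delivery is of MboI to nuclei inside crosslinked liver. Digestion is poor beyond roughly 10 µm, so at 80 µm expect handsome sections and weak libraries, discovered after hours of dissection. Restricted diffusion is a plausible explanation, though unproven. MNase is no safeguard, since it digests thicknesses at which MboI fails.

Use 10 µm or slightly less, and let fixation deal with tearing. Give small blocks 4 h in 1% paraformaldehyde at 17°C, then quench with glycine. Less than 3 h leaves liver too soft to cut. Properly fixed sections of 8–10 µm come through 1.2% SDS at 65°C for the full hour. Follow with Triton and overnight MboI, and confirm that the DNA has shifted to a shorter smear before you start capturing.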